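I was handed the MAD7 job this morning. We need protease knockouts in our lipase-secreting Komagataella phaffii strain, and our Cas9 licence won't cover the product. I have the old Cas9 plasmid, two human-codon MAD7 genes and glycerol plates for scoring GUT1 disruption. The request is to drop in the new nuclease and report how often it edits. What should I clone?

A straight swap would carry over the SV40 nuclear localization signal, which can leave MAD7 editing roughly a tenth as often as it could. I'll give each gene one C-terminal signal from the yeast's own Set7 and build SV40 partners, since signal and coding sequence interact. That makes four plasmids sharing one guide and promoter. I expect Set7 to win, but the evidence is slim, so I'll score 60 random colonies apiece and count transformants. I won't rely on host codon optimization, which can wipe out editing and thin the plates.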